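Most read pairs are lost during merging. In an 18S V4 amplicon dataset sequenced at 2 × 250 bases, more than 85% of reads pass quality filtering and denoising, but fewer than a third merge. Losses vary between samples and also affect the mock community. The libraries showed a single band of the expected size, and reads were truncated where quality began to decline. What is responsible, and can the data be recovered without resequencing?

Most likely, truncation has left the reads too short to overlap, and you can recover them from the raw files. Common V4 primers give inserts of roughly 370 to 420 bases, and DADA2 needs 12 bases of overlap by default. Reads cut to 200 and 180, for example, can only span 368. Length varies among taxa, which explains the uneven losses and means the surviving data are biased.

To check, compare your combined retained read lengths with the primer-free lengths of the mock sequences. The longer members should be missing. Running mergePairs with returnRejects=TRUE will also distinguish absent overlaps from long overlaps containing mismatches, for which allowing one mismatch may help.

Remove primers with cutadapt, then rerun with little or no truncation, keeping the combined length at least 20 bases above your longest target where possible. Relax maxEE to about 2 forward and 5 reverse so the poorer tails survive. Try this on the mock and a few samples first, judging by the final yield and the taxa recovered.

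If the primers were sequenced, inserts above about 450 bases won't merge even untruncated. If those taxa matter, or the tails are unusable, analyse the forward reads alone for all samples, which costs some taxonomic resolution but avoids the merging bias.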